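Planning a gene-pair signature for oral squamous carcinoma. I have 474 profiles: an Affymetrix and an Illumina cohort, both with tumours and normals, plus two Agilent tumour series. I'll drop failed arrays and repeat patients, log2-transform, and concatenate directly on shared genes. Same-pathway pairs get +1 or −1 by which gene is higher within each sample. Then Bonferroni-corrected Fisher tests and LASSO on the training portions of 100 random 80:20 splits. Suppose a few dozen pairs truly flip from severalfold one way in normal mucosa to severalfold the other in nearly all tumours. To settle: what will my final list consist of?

Each score compares two genes within one sample, so differences in overall scale or brightness between cohorts cancel. Probe-specific offsets don't cancel, and the Agilent series contain only tumours. Could platform pass for disease? A pair reversed only on Agilent could certainly survive Bonferroni correction.

To dominate the LASSO, though, it would have to compete with the real flips. It says nothing about tumour versus normal within Affymetrix or Illumina, whereas a real flip separates nearly all samples. Probe offsets may spoil some real pairs on one platform, but with a few dozen candidates and severalfold margins on both sides, plenty should hold throughout. Once those enter the model, a platform marker has little left to explain.

The real pairs are also highly redundant, so LASSO will keep only some, swapping among them between splits. Any weaker passengers should have small, unstable coefficients.

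The final list will consist mainly of true tumour-versus-normal flips, a subset of the few dozen, favouring those that read consistently on all three platforms.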